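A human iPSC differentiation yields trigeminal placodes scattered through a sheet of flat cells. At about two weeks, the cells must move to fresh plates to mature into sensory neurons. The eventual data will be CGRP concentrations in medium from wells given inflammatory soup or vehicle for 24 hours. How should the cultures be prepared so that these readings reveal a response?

Start from the quantity to be reported:

Fold release = CGRP with soup ÷ CGRP with vehicle.

Each reading depends roughly on the number of neurons, multiplied by the fraction making CGRP, multiplied by the release from each such neuron. Neuronal purity does not appear in that product.

Picking placodes improves purity, but drives the CGRP-making fraction toward zero. The flat cells appear to sustain peptidergic fate, and placodes grown without them become non-peptidergic. Therefore, the flat cells must come along. Rat astrocytes cannot replace them, since they restore basal secretion without the response to soup. Leaving the dish untouched leads to overgrowth, so the remaining choice is to passage everything.

Around day 15, dissociate the entire culture with Accutase. Seed 200,000 total cells/cm² on Matrigel in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Assay from day 55, matching forskolin between conditions because it also drives release.

The fate signal is unidentified and the evidence is limited, so verify the fraction by co-staining for CGRP and a neuronal marker.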